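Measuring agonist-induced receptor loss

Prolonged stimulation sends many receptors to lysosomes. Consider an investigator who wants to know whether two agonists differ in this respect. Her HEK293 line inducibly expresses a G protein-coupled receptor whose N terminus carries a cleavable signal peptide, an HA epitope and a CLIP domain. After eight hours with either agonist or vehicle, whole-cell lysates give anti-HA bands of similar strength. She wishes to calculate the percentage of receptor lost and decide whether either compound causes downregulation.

A measurement of loss must include the population being lost. Agonists act chiefly on mature, N-glycosylated receptor at the surface, and in constructs of this design anti-HA can overlook that dominant form even after denaturation. The visible band may be an immature pool that stays steady while surface receptor is destroyed.

The samples should therefore be probed with an anti-SNAP antiserum that recognizes CLIP. Two controls on that blot establish band identity. Parental lysate reveals nonspecific signals, and induction in about 6 µM tunicamycin replaces the slow, mature band with a faster, unglycosylated one. From background-corrected intensities, calculate:

T = (mature + immature) / loading signal

Percentage lost = 100 × (1 − T with agonist / T with vehicle)

Near-saturating radioligand binding to membranes, after thorough agonist washout, provides an independent check on the trend.

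This failure of anti-HA has been described only qualitatively, for one construct and reagent, and existing HA values cannot be rescaled. They should be retained only when both antibodies give the same pattern on identical lysates.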